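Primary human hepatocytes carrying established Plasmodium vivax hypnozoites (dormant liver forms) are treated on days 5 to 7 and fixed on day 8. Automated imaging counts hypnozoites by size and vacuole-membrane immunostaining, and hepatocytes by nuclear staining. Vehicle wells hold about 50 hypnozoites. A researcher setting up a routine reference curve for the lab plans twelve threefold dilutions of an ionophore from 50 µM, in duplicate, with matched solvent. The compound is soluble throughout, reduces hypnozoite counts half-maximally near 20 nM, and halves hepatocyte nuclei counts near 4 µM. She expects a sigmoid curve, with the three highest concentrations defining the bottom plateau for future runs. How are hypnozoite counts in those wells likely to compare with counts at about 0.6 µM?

Let's place the wells first. The top three are 50, 17 and 5.6 µM, all above the concentration that halves the hepatocyte nuclei. At 0.6 µM we are thirty times above the parasite midpoint and about sevenfold below the host one. With ordinary slopes, that leaves one or two of the fifty hypnozoites in a largely intact monolayer, so there is hardly any room to fall further.

Could the count rise instead? Precipitation and solvent effects are covered. But the microscope counts small objects with a stained vacuole membrane, whether alive or dead. For a hypnozoite to vanish by day 8, that membrane must be dismantled or the cell must detach. Dismantling probably depends largely on a working hepatocyte, through its autophagic and lysosomal machinery. At 0.6 µM the host has up to three days to do that. At tens of micromolar, an ionophore could collapse ion gradients and disable the host within hours, leaving dead parasites with their staining intact.

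Wouldn't those simply wash away with the dying cells? Some will, so let's estimate how many. A simple curve around 4 µM leaves roughly 40%, 20% and 7% of nuclei in those three wells. If uncleared parasites are retained in proportion, that gives about twenty, ten and four objects, all above the count at 0.6 µM. Steeper toxicity or preferential loss of infected cells would reduce those numbers, and wholesale detachment could empty the top well. Still, only a modest fraction needs to persist to lift the plateau.

So I expect higher counts in the top wells than at 0.6 µM, giving a trough followed by a rebound, although that remains to be measured and would not indicate parasite survival. She should define the bottom from wells around 0.6 µM with near-vehicle nuclei counts, and exclude the host-toxic concentrations from the fit.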